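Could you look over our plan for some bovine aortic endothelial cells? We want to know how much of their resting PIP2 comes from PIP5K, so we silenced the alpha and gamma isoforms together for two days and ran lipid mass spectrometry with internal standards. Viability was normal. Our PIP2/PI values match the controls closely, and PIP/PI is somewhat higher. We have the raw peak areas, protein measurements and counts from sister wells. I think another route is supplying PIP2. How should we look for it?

Before looking for another route, establish that PIP2 was maintained. Combined PIP5Kα/γ knockdown can lower phosphatidylinositol (PI) in viable cells, and both your readouts depend on it:

Fold change in PIP2/PI = fold change in PIP2 per cell / fold change in PI per cell.

If PI and PIP2 each fall by a fifth, their ratio stays flat, while unchanged PIP appears to rise by a quarter. Close replicates cannot expose this bias. How widely the PI decrease occurs is unknown, so test your own cells.

1. Divide PI by its internal standard alone, which corrects for recovery. Compare identically seeded silenced and control cultures within each experiment, using counts or protein to separate fewer cells from less PI per cell.

2. Keep the ratios only if the confidence interval for PI excludes a shift that would change your conclusion. Otherwise, express each lipid against its own standard and an independent measure of input.

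3. Estimate that measurement's coefficient of variation (CV) from controls. Detecting a fractional change d with 80% power takes about 16 × (CV/d)² replicates per group, so a CV of 0.25 and a 20% change require about 25. Protein, loading controls and other phospholipids may all be too noisy. If so, report the PIP2 change as undetermined.

4. In that case, move to a pan-PIP5K inhibitor dose series lasting about 30 minutes. Titrate in cells, which may need micromolar doses, a thousand or more times those for purified enzyme. Recheck PI, especially near the solubility limit. Falling PIP2 and rising PIP with steady PI would support a PIP5K contribution. Confirm with a second compound, remembering that related compounds can share off-target effects.

5. Pursue compensation only if PIP2 abundance proves to be maintained after silencing. Begin by blotting for any remaining PIP5K isoforms.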